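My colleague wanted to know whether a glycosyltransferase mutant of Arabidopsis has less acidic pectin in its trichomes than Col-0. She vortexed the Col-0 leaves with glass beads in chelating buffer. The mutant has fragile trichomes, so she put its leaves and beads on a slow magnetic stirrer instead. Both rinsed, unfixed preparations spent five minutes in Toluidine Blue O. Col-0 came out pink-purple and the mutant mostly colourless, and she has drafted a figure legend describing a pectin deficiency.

The mutant was stirred while Col-0 was vortexed, and that alone could produce this figure. Vortexed trichomes mostly colour within five minutes, whereas gently stirred ones need something like an hour even when their pectin is normal. The likely, though unconfirmed, reason is that vortexing wounds the cells and opens a way in for the dye. Her legend is therefore premature.

She should repeat the experiment with both genotypes stirred at about 300 rpm for an equal period, and above all she should lengthen the stain. Matching the agitation while keeping five minutes would probably just give her two pale samples. Some vortexed Col-0 is still worth including, purely as a positive control for the dye.

For each rinsed preparation, she should combine 20 µL with 20 µL of 0.02% (w/v) aqueous Toluidine Blue O, for a final 0.01%, cap the tube and leave it for 60 minutes in darkness at room temperature. That duration rests on qualitative observation and is not a known minimum. Before the full comparison, she should inspect both genotypes at 5, 30, 60 and 120 minutes and settle on a shared time at which both stained fractions have flattened.

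She can then make aqueous mounts and record every whole trichome by brightfield as pink-purple, blue-green, mixed or faint/unstained, expressing each class as a share of all those examined. Uniform and speckled pink-purple both count as acidic pectin, while stuck-on clumps are probably leaf debris and should be ignored. She should not rescue the old slides by discarding clear cells or looking only at snapped bases, since that favours damaged material.

If the mutant remains pale, the next move is a longer incubation, before any suggestion that the chelator stripped its pectin. I would accept a deficiency that persists and is backed by Ruthenium Red, which stains similarly after either kind of release.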